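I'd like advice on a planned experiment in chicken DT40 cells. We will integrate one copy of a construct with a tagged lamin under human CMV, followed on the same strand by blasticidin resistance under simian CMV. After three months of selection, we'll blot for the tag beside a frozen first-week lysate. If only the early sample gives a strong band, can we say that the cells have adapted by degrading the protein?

A failed antibody would be the first thought, but the early lysate rules it out. Consider, though, that your gene has a related sequence at each end. Over many rounds of copying, such pairs can collapse into one, taking the middle with them. Your cells would then lack the tagged lamin but remain resistant, and you would be studying the degradation of a protein they no longer make.

I can only suspect this in DT40. In adenoviral vectors, however, human and simian CMV can recombine and almost abolish the intervening gene within three passages, so their mere 61% identity is no safeguard. Short exact matches probably suffice.

Compare early and late DNA by digital PCR for the tag and the resistance gene. A falling ratio would point to gene loss, while a steady one would still leave silencing to exclude. If copies are missing, remake the line with the unrelated EF1α promoter replacing simian CMV, and with distinct polyadenylation signals.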